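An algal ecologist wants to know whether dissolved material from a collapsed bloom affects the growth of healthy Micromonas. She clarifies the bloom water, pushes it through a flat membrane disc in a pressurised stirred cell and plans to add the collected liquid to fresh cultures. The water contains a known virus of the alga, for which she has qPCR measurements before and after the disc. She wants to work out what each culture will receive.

Let the feed contain C genomes per ml. Because real pores vary, a fraction f may pass even when virions exceed the nominal pore size. A culture given V ml receives D = fCV genomes, and the log reduction is log10(1/f).

In a simple model, each genome independently starts an infection with small probability p. The chance of infection is then P = 1 − exp(−pD).

Suppose pCV is 200 and f is 0.05. Removal is 95%, yet pD is 10 and P still exceeds 99.99%. A twentyfold reduction barely changes a saturated response, although it would matter with a weak feed.

Neither qPCR nor the membrane rating supplies p, so infectivity must decide the cutoff. She should filter through descending cutoffs, restore fractions to equal volumes and calculate D. She should then expose susceptible cultures to each fraction, feed or virus-free medium, watching for lysis with rising viral copies. The largest cutoff giving no infection is her candidate, to be confirmed directly on clarified bloom water. Cutoffs established for other viruses cannot replace this calibration.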